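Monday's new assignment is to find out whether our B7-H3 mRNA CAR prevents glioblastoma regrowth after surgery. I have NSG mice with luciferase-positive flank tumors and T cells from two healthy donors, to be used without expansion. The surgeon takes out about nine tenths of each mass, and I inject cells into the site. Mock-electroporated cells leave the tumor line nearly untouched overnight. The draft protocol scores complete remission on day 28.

I cannot predict my controls from an overnight assay. Concentrated on a small remnant, unexpanded mock cells may cure four fifths or more of the mice within weeks, so even an excellent CAR could look useless on day 28.

My primary outcome will instead be the change in log bioluminescence against same-donor mock cells, with scans after surgery and on days 2, 4, 6, and 8. The CAR should act then, before control tumors start shrinking. Remission becomes secondary. I will also consider expanding cells for five days, which should bring background remission to around half and reduce graft-versus-host disease.

Those rates are loosely established, and the timing applies to two doses of expanded cells. I will therefore pilot both donors, tracking CAR expression and mock regression, before committing to a window. The pilot's standard deviation σ gives 16(σ/Δ)² + 1 mice per arm for a difference Δ.

Finally, I need a postoperative signal cutoff to keep remnants comparable, plus saline and irrelevant-CAR groups. I will claim targeting only if our cells beat both T cell controls early.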